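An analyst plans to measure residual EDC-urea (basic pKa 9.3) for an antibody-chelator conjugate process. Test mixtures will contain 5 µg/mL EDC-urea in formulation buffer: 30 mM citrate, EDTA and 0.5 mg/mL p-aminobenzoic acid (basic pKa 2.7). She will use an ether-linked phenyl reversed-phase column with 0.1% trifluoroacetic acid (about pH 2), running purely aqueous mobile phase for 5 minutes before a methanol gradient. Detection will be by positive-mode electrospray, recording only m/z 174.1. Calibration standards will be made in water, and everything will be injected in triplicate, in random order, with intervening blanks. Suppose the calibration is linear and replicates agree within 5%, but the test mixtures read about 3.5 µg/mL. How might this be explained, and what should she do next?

The telling detail is that the standards are in water, whereas the test mixtures contain a hundredfold mass excess of p-aminobenzoic acid over EDC-urea, along with 30 mM citrate. At pH 2, EDC-urea is fully protonated and p-aminobenzoic acid is mostly protonated. Both are then small, polar cations likely to elute early, and they could easily overlap. A co-eluting compound in such excess competes for charge and droplet surface in the electrospray, reducing the analyte's signal. Recording only m/z 174.1 would hide the competitor, which appears at m/z 138.

Ion suppression is therefore the likeliest explanation for the 30% shortfall. p-Aminobenzoic acid is the leading suspect, although citrate and its counterions could contribute if EDC-urea elutes near the void. Trifluoroacetic acid also suppresses ionisation, but it affects standards and samples alike. Linearity in water, close replicates and random injection order cannot reveal a bias present in every test mixture, and EDC-urea is stable enough that degradation is unlikely.

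She should compare 5 µg/mL EDC-urea in water, complete buffer and buffer lacking p-aminobenzoic acid, while locating the latter's peak by ultraviolet detection or a full scan. If they overlap, she can try a volatile mobile phase at about pH 3.5–4, where p-aminobenzoic acid is largely neutral and EDC-urea remains charged, to separate them. Calibration in formulation buffer, standard addition or an isotope-labelled internal standard would correct any remaining suppression. Until recovery is confirmed, she should treat 3.5 µg/mL as an underestimate.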